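Yeast that grow on a moderate dose of calcofluor, a dye that inhibits chitin-rich cells, are easily read as having regained no wall chitin. Partial restoration can simply go undetected, while a higher dose can inhibit strains with no extra chitin.

Likewise, a dilution of activating vector that lights up mouse hippocampal neurons can leave infected cerebellar Purkinje cells dark, probably because switching on takes more in those cells. In both cases, a setting adequate for strong responders hides weaker ones.

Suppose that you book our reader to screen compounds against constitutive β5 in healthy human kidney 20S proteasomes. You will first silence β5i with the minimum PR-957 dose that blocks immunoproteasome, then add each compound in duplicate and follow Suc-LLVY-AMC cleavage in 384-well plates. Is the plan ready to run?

One easily satisfied reference is setting the dose for a mixed population, whose less responsive members may stay untouched. Kidney intermediates could be your partly restored yeast or dark neurons. Their β5i would contaminate the supposed β5 signal, so a β5i inhibitor could score as a β5 hit. Yeast workers can change the medium, but you must find a dose window.

We would ask for one more plate first. The β1–β2–β5i intermediate takes more PR-957 than other β5i subtypes, on limited evidence from engineered cells. Titrate it beside standard proteasome and your sample from 10 nM to 10 µM. Pretreat at a dose that fully blocks it and leaves standard proteasome active. If none does both, treat hits as unassigned until retested on pure standard proteasome.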